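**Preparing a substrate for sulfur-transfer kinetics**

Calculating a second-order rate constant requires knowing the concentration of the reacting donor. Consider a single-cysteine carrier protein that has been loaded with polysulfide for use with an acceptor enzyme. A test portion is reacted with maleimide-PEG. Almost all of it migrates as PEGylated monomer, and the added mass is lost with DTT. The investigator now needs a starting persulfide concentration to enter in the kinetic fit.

Labeling yield cannot supply this number. Subunits joined by a sulfur bridge can separate during labeling and acquire DTT-removable PEG. A stock consisting wholly of covalent dimer may thus pass for pure persulfide, and the fitted constant would describe the wrong donor.

First electrophorese an unlabeled portion of the loaded stock in SDS, omitting reductant and boiling. With dimer intensity D and monomer intensity M, the crosslinked fraction is D/(D + M). Total subunit concentration multiplied by M/(D + M) gives an approximate ceiling on free persulfide. If dimer is substantial, postpone any fit that assumes one donor species.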